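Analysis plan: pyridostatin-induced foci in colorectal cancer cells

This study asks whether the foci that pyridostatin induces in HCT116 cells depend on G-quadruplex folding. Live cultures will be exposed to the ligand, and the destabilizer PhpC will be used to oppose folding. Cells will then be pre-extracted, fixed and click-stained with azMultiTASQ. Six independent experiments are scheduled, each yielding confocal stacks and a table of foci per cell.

Primary comparison. We will compare the ligand-induced rise over vehicle with the ligand-induced rise over PhpC alone. Every experiment will therefore contain vehicle (V), ligand (L), PhpC (P) and PhpC followed by ligand (PL).

Rationale. Under this protocol, PhpC may itself increase counts, by about half in nuclei and severalfold in cytoplasm. Such a shift could conceal suppression in a test of PL against L, so that test will not decide the outcome. Because the shift is unexplained, rests on limited evidence and can reverse with other probes, we will measure and report P/V separately.

Treatment. PhpC will be added at 20 µM one hour before a four-hour ligand exposure. A pilot starting at 2 µM pyridostatin will identify the lowest subtoxic dose with a reliable response. Fixed cells will receive 20 µM probe for one hour before dye attachment.

Counting. Nuclear and cytoplasmic foci will be analysed separately, with nucleoli masked. Thresholds will be locked within each experiment, and manual outlines will be used if the cytoplasm is too faint for segmentation.

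Statistics. The independent experiment will be the unit of analysis. Its condition means will give one value of R = (PL/P)/(L/V) per compartment. We will apply a one-sample t-test to log R against zero and present the geometric mean with its confidence interval.

Decision rule. We will conclude that PhpC suppresses the response only if all of the following hold.

1. L/V is clearly greater than one.
2. The interval for R lies below one.
3. PL − P is less than L − V, showing that the result is not just due to a larger denominator.
4. Image review shows that dense foci have not saturated the count.

A nonsignificant contrast between PL and P will not substitute for these criteria.

Confirmation. The design will be repeated with γH2AX, whose baseline PhpC is expected to leave unchanged, raising pyridostatin to around 10 µM if necessary.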